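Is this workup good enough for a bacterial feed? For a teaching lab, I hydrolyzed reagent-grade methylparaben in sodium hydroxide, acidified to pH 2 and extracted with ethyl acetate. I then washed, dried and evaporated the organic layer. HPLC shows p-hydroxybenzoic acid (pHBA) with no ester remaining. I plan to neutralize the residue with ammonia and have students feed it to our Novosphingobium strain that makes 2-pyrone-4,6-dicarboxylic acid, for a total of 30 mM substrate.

A chromatogram like yours arises because methylparaben splits into just two products, pHBA and methanol. Acidification sends the pHBA into ethyl acetate, the sodium salts stay in the water, and any extracted methanol leaves during evaporation. Your residue should be essentially one acid, so your plan is fine.

The same operations can give a poor feed when the starting material is alkaline wood liquor. That contains many acids, and those that extract at pH 2 all take up ammonia afterward. The cells may then receive several times more ammonium than substrate. With such liquor, it pays to extract near pH 5.5 and back-extract into plain water. You began with a single pure ester, so you have no such mixture to separate.

Go ahead and dry the solid to constant weight, stir it into water and bring it to neutrality. Expect to use about one equivalent of ammonia, which contributes a modest 30 mM ammonium. Have the students add three 10 mM doses, letting each be consumed before the next, so that the culture stays under 20 mM pHBA.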